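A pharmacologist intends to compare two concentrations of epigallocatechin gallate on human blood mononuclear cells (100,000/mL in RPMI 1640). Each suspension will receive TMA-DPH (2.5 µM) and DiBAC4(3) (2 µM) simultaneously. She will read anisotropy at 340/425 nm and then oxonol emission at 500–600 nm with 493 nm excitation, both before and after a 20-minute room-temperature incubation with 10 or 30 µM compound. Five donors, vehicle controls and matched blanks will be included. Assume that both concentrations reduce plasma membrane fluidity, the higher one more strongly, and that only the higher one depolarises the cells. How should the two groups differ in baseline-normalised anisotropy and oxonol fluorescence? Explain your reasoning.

TMA-DPH is anchored in the outer leaflet of the plasma membrane by its charged head group. When the membrane becomes less fluid, the probe rotates less between excitation and emission, so its anisotropy rises. DiBAC4(3) is an anion that is largely kept out by the cell's negative interior. Depolarisation lets more enter and bind to intracellular proteins and membranes, where it fluoresces more brightly, with a peak near 517 nm.

Since both dyes are in the same cells, it is reasonable to ask whether one distorts the other's signal. TMA-DPH is not excited at 493 nm, and the oxonol does not emit at 425 nm, so the sequential readings are well separated. Simple absorption of light by the oxonol reduces both polarisation components equally and cancels in the anisotropy ratio. Some energy transfer from the tail of TMA-DPH emission is possible, but both dyes are present at the same concentrations at baseline and in the vehicle controls. The extra oxonol taken up on depolarisation goes mostly to the cell interior, beyond the few nanometres over which transfer works. Dye interaction should therefore not change the direction or ranking of the results.

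With each baseline set to 100%, **the 10 µM group** should show anisotropy above 100% and above vehicle, reflecting reduced fluidity. Its oxonol fluorescence should remain near 100%, matching vehicle, because membrane potential is unchanged.

**The 30 µM group** should show a larger rise in anisotropy, together with oxonol fluorescence above both its baseline and the vehicle control, reflecting depolarisation.

Compared within each donor, anisotropy should thus rank 30 µM > 10 µM > vehicle, while oxonol fluorescence should rank 30 µM > 10 µM ≈ vehicle.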